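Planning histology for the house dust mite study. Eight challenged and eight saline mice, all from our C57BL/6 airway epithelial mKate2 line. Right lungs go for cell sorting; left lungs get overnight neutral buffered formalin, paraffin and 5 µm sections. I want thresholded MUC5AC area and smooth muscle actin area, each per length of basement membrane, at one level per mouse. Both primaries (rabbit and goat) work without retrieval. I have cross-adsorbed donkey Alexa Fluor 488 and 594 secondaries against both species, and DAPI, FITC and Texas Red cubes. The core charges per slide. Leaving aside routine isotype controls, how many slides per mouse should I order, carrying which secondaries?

Rabbit and goat primaries with cross-adsorbed donkey secondaries should sit happily on one section, and neither needs retrieval, so I would only pay for a second slide if the signals couldn't be separated. That depends on what is already glowing in this tissue, and where.

The mKate2 is there for sorting, but its spectrum overlaps my Texas Red cube. Formalin, alcohols and hot wax may destroy much of its fluorescence, though I can't assume they remove it all, especially with no heat retrieval afterwards. Anything left would be in the airway epithelium, exactly where I want to threshold MUC5AC. Since dust mite challenge thickens that epithelium, residual reporter could even imitate increased mucin per length of basement membrane. That argues against putting MUC5AC in 594. Smooth muscle lies on the other side of the membrane I am already tracing, so red epithelium can be kept out of the actin measurement by position.

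Would green then be a problem for mucin? Formalin raises background in the FITC channel, and elastic fibres and red cells are bright there. Those lie mostly beneath the epithelium or in vessels, however, as do most of the autofluorescent eosinophils recruited by challenge. They would interfere more with green actin than with densely packed mucin granules inside an epithelial outline. Both considerations favour the same assignment.

I also wonder whether red epithelium could blur into the muscle. At 5 µm, in airways cut reasonably across, the layers should be distinguishable, and I wouldn't measure basement membrane length on grazing cuts anyway. A separate slide with green actin would just exchange this small concern for elastic fibre background at twice the price.

I'll order one slide per mouse, sixteen altogether, with donkey 488 against the MUC5AC primary's host, donkey 594 against the actin primary's host, and DAPI. My only precaution is to confine each threshold to its own side of the traced basement membrane. I'm confident that will serve both measurements.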